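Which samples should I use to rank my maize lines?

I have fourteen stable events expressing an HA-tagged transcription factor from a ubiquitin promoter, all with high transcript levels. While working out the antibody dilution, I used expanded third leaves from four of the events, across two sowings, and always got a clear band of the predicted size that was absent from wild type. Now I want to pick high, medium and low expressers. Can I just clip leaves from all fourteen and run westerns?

Yes, clip the same leaf at the same stage from every event and blot it. Consistent sampling will do the most to make your ranking fair.

Leaves are the wrong choice when they degrade a transcription factor so fast that plentiful RNA gives no detectable protein. In that case you would move to the tissue where the native gene is most active, and investigate the blanks by giving living cells MG132. Your antibody tests have already settled this, because expanded leaves of your stable plants repeatedly gave a specific band. A band from transiently transfected protoplasts would not have settled it, as their large plasmid dose can probably outpace degradation. You have no reason to dissect shoots or add an inhibitor experiment.

1. Sow all events together with wild type, and genotype the seedlings if the insert is still segregating.
2. Once the third leaf has expanded, cut the same portion from at least three positive plants per event, at one time of day. Freeze the pieces immediately.
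3. Extract with the buffer that has been working for you, and measure total protein.
4. Load equal amounts. Put wild-type leaf extract on every gel, along with one shared extract from an event you have already tested.
5. Stain the membrane for total protein, probe at your chosen dilution, and take an exposure in which no band is saturated.
6. Divide each band's signal by the total protein in its lane, and then by the corresponding value for the shared extract. Average the plants within each event.
7. Repeat any blank or inconsistent samples, then choose your high, medium and low events. The clipped plants can be grown on for seed.
8. Test function separately, by complementing a mutant or comparing with an untagged version. A tag can lower activity, so the darkest band does not guarantee the strongest phenotype.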